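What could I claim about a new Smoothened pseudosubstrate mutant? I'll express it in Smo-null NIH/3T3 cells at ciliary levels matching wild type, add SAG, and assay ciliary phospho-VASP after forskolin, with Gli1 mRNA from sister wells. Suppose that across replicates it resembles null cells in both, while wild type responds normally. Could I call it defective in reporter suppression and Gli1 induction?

Assigning two defects to one mutant can be risky, since failure in one assay needn't carry over to another. The W622A/R632A/R633A mutant can lose Gli1 induction yet still suppress this reporter, for unknown reasons, whereas A635S, designed to be a PKA substrate, suppresses less. Labs report mixed results, so each mutant's behaviour needs checking.

That mistake, however, requires an unmeasured output whose value you fill in from the other. You have none, because your sister wells already supply the check. So yes, compare biological replicate means as usual and report both defects under your conditions.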